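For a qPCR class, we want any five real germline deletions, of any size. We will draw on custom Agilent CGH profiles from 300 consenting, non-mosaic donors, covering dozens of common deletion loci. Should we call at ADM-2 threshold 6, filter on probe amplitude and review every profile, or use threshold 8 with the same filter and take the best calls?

Best answer: A severe cutoff sheds real cases with modest signals, which matters whenever you need a complete or representative set. Here it would shed deletions covering few probes, which often pass 6 narrowly. Raising the threshold can cost half the true calls, and alone does little for precision because long, shallow artifacts survive.

However, any five will serve you, and half of your supply is still plenty. Both options also include the amplitude filter, which deals with shallow artifacts. Take the second route: call at 8, keep deletions with at least a third of their probes at −0.8 or below, and confirm your picks as usual when preparing the class assays.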